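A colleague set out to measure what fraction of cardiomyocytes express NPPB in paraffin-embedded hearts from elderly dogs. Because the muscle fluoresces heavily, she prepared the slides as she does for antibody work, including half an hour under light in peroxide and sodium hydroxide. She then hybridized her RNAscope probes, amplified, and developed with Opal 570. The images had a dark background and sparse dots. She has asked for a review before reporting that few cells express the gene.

The low fraction should not be reported yet. These slides were bleached before hybridization, which impairs RNAscope staining, most likely because alkali attacks the target RNA. Expressing cells can then appear negative, however clean the image looks.

She should repeat the assay on new sections and move the bleach to just after AMP3. By then the probes carry complete amplification trees, which hold up well enough to yield countable dots. Waiting until after development would put the Opal dye at risk.

Pretreatment, including the kit's peroxide block, follows the kit instructions. After the AMP3 washes and a PBS rinse, the slides lie for 30 minutes over a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. They need thorough rinsing in sterile deionized water and wash buffer before HRP goes on.

This timing has only limited support, from kidney tumors. She should first image canine PPIB and dapB controls, bleached and unbleached, at matched settings. Background should drop while PPIB counts hold and dapB stays blank. Falling counts call for a shorter bath.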